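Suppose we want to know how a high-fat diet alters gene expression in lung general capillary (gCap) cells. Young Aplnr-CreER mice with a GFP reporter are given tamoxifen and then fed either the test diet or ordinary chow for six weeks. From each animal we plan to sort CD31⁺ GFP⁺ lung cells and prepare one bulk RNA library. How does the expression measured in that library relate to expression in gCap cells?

Begin with labeling. The driver marks mainly gCap cells, along with some arterial and venous cells. Let f be the share of RNA from those other vessels. If a gene's relative abundance is g in gCap RNA and v in the remainder, the library measures

M = (1 − f)g + fv.

The error is therefore f(v − g). Roughly 4% of labeled cells in tissue lie in arteries and veins, including large ones. This does not fix f, since imaging may miss the smallest vessels and sort purity is unmeasured.

Two consequences follow. When v is close to g, M barely depends on f, so genes shared with labeled venules, such as Gpihbp1 and Npr3, cannot demonstrate purity. When g is near zero, M ≈ fv, so doubling carryover looks like twofold induction. Such genes are both the most misleading results and the best gauges of f.

This gives the procedure.

1. Gate live CD45⁻ EpCAM⁻ Ter119⁻ CD31⁺ GFP⁺ singlets. Call this parent gCap-enriched, and stop here if carryover cannot alter your conclusion.
2. Otherwise, reduce f by excluding cells bearing CD157, the product of venous Bst1. ACKR1 and P-selectin would mostly target unlabeled cells.
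3. Select Kit-high cells to reduce arteriolar and remaining venular carryover. Both stains are candidates needing validation, and Kit may be graded along vessels.
4. Place boundaries using fluorescence-minus-one controls, and pilot-sort the parent, selected and rejected fractions.
5. Measure Slc6a2 and Amigo2 for veins, Gja5 for arteries, and Aplnr for retention of gCap signal. For a contaminant-specific gene with unchanged v, M(selected)/M(parent) ≈ f(selected)/f(parent). Bst1, Kit and sorter reanalysis offer no independent evidence, because they reflect the gates themselves.
6. Tighten until contaminant markers plateau or yield becomes limiting. If possible, count residual contaminants in a single-cell pilot.

If separation fails, keep the description "gCap-enriched", or sequence single cells and select gCap cells computationally. Revalidate after injury, which can lower Kit, and in old mice, whose gCap cells can express Slc6a2 themselves.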